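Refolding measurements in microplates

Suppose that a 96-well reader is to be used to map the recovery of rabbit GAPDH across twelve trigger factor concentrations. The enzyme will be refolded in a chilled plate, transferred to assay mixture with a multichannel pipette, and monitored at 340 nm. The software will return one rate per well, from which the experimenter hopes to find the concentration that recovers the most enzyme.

Record each well until its slope has stopped increasing, and fit the steepest sustained linear region. Dividing this slope by that of an equal amount of native GAPDH, in the same well volume, gives the fractional yield.

A fixed early fitting window penalizes the wells richest in chaperone. Trigger factor binds largely folded GAPDH monomers in competition with their assembly into active tetramers, producing a lag that grows with its concentration.

Choose the run length by first following the highest concentration for 30–60 minutes, or longer if it is still accelerating. That duration is an untried starting point, and extended runs can deplete substrate and accumulate product.

Even correctly fitted yields may decline at the top of the series. Reserve two wells for one low-chaperone reaction that shows a lag, and supplement one to the greatest trigger factor carryover on the plate. A corresponding native pair reveals direct effects on activity. If supplementation depresses the final slope, equalize carryover or report lower bounds. If it merely postpones that slope, rank the wells by their steepest segments.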